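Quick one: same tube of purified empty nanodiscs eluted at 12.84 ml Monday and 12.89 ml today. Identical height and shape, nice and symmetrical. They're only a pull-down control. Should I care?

No, that's fine. A 0.05 ml shift is about 0.4%, well within normal variation between runs from things like temperature and injection. With the same height and a symmetrical peak, there's no sign of aggregation or loss, so go ahead with the pull-down. Keep them at 4 °C and match the amount of scaffold to your loaded discs so that the background comparison is fair.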